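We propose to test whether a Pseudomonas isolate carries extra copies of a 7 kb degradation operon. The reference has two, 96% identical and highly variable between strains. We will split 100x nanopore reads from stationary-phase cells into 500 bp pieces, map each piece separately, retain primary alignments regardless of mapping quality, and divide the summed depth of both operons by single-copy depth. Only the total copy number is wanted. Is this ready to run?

**Review.** Two similar templates will compete for reads that may differ considerably from both. Under those conditions, reads can settle on the wrong copy and dilute its true alleles, so that a caller such as Clair3 misses SNPs while coverage looks ordinary. That would undermine a claim that either operon matched the reference.

Such exchange may well happen here, but it does harm only when the answer depends on which copy received a read. You are adding the two depths together. Whatever one operon loses, the other gains, and since ambiguous alignments are retained, those reads still count.

The plan is ready. Map as proposed, sum the two mean depths, divide by the single-copy baseline, and report the ratio as the estimated total.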